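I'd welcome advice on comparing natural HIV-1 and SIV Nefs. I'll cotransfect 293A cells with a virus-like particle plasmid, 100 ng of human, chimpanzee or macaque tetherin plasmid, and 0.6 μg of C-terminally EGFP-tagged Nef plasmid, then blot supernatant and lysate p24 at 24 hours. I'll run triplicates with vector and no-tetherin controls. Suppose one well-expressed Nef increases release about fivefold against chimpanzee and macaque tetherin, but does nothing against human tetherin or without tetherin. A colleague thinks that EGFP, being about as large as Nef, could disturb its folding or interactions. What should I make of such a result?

Supernatant p24 reports how much Gag is made and what fraction leaves the cells, so more production or leakage from damaged cells could imitate tetherin antagonism. Your lysate blot lets you correct for production, and a general boost or toxicity should also appear without tetherin and with human tetherin. If this Nef had no antagonist activity, you would expect release to match the vector control for each tetherin. A fivefold rise with only two of them is hard to explain that way.

Your colleague's concern is reasonable, since EGFP could obstruct an interaction. But a C-terminal tag leaves the N-terminal myristoylation site free, and misfolding would usually remove activity, whereas your fusion works against two tetherins. To mislead you, the tag would have to create that selective activity or abolish only an activity against human tetherin. Neither is likely, especially as the pattern has a natural explanation: human tetherin lacks a five-residue stretch of the cytoplasmic tail that most tetherin-antagonizing Nefs require. The tag matters more when ranking potencies or interpreting a Nef that does nothing at all.

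The human result could also mislead if that tetherin barely restricted release, leaving nothing to rescue, or was so abundant that it overwhelmed Nef. Your vector and no-tetherin wells will show whether the three restrict comparably. With equal plasmid amounts and similar restriction, a difference large enough to hide a fivefold rescue is unlikely.

I would read this as real, species-specific antagonism: this Nef counteracts chimpanzee and macaque tetherin, with no detectable activity against human tetherin under these conditions. That is the familiar pattern for many SIV Nefs. Report release as supernatant p24 relative to total p24, measured within the blot's linear range. You don't need an untagged version to support that conclusion, though it would help if you later compare small differences between alleles.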